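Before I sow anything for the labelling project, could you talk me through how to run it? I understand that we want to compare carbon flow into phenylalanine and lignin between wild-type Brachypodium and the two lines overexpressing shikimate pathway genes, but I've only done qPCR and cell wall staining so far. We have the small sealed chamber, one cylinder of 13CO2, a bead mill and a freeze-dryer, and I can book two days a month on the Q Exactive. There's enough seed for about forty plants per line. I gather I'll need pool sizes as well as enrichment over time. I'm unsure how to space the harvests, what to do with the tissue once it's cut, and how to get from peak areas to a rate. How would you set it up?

I'd run one labelling time course per batch, with all three lines together while stems are elongating. Pilot with six plants each, then harvest at 0, 15, 30, 60, 180 and 480 minutes, five plants per time across replicate runs. Hold 13CO2 near 400 ppm and harvest without venting the chamber.

Freeze stems immediately in liquid nitrogen, freeze-dry and mill. Extract 10 mg in cold 2:1 methanol/chloroform, separate phases with 1% 2-amino-2-methyl-1-propanol at pH 10 and keep extracts alkaline. Your overexpressors may accumulate arogenate, which becomes Phe in even mild acid, so compare against plain water in the pilot. Measure pools against standards and enrichment by HILIC, keeping arogenate's later, Phe-like peak separate. Include Tyr, which also feeds grass lignin, and keep pellets for thioacidolysis.

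Correct for natural abundance, then fit pools and labelling curves in INCA, using shikimate enrichment as the input. Lignin labels slowly, so give the spare plants several days of label.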